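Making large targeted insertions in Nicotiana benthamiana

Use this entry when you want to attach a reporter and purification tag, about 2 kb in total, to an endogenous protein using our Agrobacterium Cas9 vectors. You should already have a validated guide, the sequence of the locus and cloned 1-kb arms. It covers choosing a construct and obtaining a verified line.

1. Clone three donors: promoterless, forward U6 outside the left arm, and reverse U6 outside the right arm. Placement can make the difference between no benefit and a severalfold one.
2. Bracket each complete module with guide sites so that it leaves the T-DNA.
3. Infiltrate with identical nuclease and guides. Use an in-frame reporter containing an intron to exclude bacterial expression.
4. Normalize day-two activity to the promoterless donor in at least three independent experiments, because infiltrations vary.
5. See both placements before giving up on U6. Partial transcripts may suffice, and promoterless donors can yield no lines.
6. Advance the winner. Default to reverse U6 only if you cannot screen, since that preference is thinly tested.
7. For further gains, consider vCas9 and tethering with piggyBac repeats plus integration-defective transposase. Fuse it to the Cas9 C-terminus to preserve cutting.
8. Regenerate ln(0.05)/ln(1−p) plants at expected frequency p, for a 95% chance of an event.
9. Sequence both junctions from outside the arms to exclude random integration, then check insert completeness and segregation.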